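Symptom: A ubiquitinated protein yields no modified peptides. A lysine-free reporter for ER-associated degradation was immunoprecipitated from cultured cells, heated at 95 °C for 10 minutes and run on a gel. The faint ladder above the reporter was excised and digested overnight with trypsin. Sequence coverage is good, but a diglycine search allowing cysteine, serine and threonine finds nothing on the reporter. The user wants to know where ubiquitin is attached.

An empty search does not exclude these residues. Their linkages can withstand routine preparation when material is plentiful, but heat and a night at pH 8 may push a faint conjugate below detection.

First check the workflow. Load an E2 and its catalytic cysteine-to-serine variant using E1, ubiquitin and magnesium ATP (30 minutes, 37 °C, pH 7.5), alongside ATP-free blanks. Process them like the reporter, keeping thiol reductants and iodoacetamide out of everything. Expect an ATP-dependent 114.0429 Da addition at each active site, although evidence for survival is limited to one enzyme.

If either standard fails, repair the preparation. Running heated and unheated portions side by side will reveal losses from boiling.

If both pass, prepare fresh reporter in room-temperature SDS and consider digesting with Arg-C Ultra and Lys-C for 3 hours at pH 5 and 37 °C. This digest is unproven for diglycine, so try both versions on the standards.

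Should the site remain elusive, consider thinly spread occupancy, poorly detected peptides, further modifications or another linkage. Passing standards never prove a site absent.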